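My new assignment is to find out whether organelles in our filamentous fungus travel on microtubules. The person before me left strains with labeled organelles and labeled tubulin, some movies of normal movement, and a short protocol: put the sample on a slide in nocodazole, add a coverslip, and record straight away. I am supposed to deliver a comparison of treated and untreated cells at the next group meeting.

A bundle that outlasts the drug can still transport cargo, so I must see the tracks disappear. The yeast standard of 50 µM could fall far short. Podospora anserina holds on to bundles at 175 µM and takes roughly 350 µM for immediate collapse. Labs report differing results, so I will test our fungus first. With a 33 mM DMSO stock, I can run near-doubling doses from 30 to 350 µM on the tubulin strain, using my real cell type and timing. The lowest dose that clears bundles becomes my treatment, with solvent-matched controls.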